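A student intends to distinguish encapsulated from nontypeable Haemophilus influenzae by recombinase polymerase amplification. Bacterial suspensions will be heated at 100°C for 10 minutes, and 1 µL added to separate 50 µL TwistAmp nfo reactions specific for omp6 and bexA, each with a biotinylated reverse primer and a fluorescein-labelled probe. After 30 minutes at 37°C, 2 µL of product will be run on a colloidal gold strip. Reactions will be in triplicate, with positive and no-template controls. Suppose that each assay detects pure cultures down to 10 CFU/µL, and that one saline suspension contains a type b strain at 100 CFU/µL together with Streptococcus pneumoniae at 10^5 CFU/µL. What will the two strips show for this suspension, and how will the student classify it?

A type b strain carries both omp6, which marks the species, and bexA, which is needed for capsule export. Each reaction receives about 100 CFU of it, ten times the detection limit, so both strips should be positive.

That limit was measured in pure culture, however, and here pneumococci outnumber the target a thousandfold. Could their DNA or debris suppress amplification? Background DNA can inhibit RPA by tying up the recombinase and other proteins, but this generally takes something like hundreds of nanograms or more per reaction. A pneumococcal genome of about 2 Mb weighs roughly 2 fg, so 10^5 CFU contributes roughly 0.2 ng. Even allowing for several cells per CFU, that is around a hundredfold or more too little to matter. The debris from so few cells is also slight, and the boiled saline suspension is diluted fiftyfold in the reaction. Pneumococci lack the H. influenzae target sequences, so they will not generate a competing product carrying both biotin and fluorescein, and the two assays run in separate tubes and cannot compete with each other.

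The straightforward expectation therefore holds. The omp6 and bexA strips will each show a test line and a control line in all three replicates, while the no-template strips show only the control line. The student will correctly classify the suspension as containing encapsulated H. influenzae, with no serotype assigned, because bexA is shared by types a to f.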